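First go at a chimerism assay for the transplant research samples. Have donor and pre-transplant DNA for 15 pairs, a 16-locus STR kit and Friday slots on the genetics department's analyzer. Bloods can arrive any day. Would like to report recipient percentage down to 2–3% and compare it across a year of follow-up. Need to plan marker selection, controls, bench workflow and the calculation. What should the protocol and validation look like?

I'd genotype all 15 pairs first, bank follow-up DNA as bloods arrive, and amplify in one Thursday batch. Refrigerate EDTA blood and extract within two days, doing any cell sorting fresh. Freeze the products at -20 °C in the dark straight after cycling. With some kits, leftover Taq adds an extra base over days in the fridge, which could split peaks and distort your percentages if a run slips.

Choose at least three loci per pair and keep them all year. Each needs a recipient-specific allele clear of donor stutter, particularly one repeat below a donor allele, where stutter of 5 to 15% swamps your target. Avoid one repeat above, two below and pull-up positions too. Siblings may need extra markers.

Use the kit's cycling conditions with 1 to 2 ng of fluorometrically quantified DNA, as the kit allows. Run duplicates, because 2% of 1 ng is only three cells' worth. Include an extraction blank, water, donor-only DNA, a 3% control mixture and allelic ladder. Keep donor peaks tall but on scale, as saturation inflates the recipient percentage, and turn off software filters that remove minor peaks.

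At each locus, recipient percentage is 100 times recipient peak area divided by recipient plus donor area. If two heterozygotes share one allele, use only the unshared peaks. If a heterozygous recipient shares an allele with a homozygous donor, use 200 times the unique peak's area divided by the locus total. Report the mean and spread across loci.

Validate with 0, 1, 2, 3, 5, 10, 25, 50 and 100% recipient mixtures from two or three pairs, in triplicate over three runs. Establish background from every donor, then confirm your detection limit with at least 19 positives in 20 replicates. Quantify only where bias and CV are within about 20%, and report weaker positives as detected but not quantifiable. Confirm changes exceeding between-run variation by rerunning both dates together. If 2% proves unreliable, use indel digital PCR.

Aliquot a year's control mixture now, and ration the irreplaceable pre-transplant DNA.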